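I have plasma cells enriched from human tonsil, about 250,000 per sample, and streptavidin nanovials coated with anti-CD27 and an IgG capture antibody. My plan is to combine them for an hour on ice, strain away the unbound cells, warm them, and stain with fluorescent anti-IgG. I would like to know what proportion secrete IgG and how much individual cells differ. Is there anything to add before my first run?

Add soluble anti-IgG to the cells before they meet the nanovials. For 250,000 washed, chilled cells in 50 µL, use about 1.4 µg in 5 µL, giving roughly 25 µg/mL. It must be unconjugated, because a biotinylated antibody could stick to your streptavidin.

Ice slows secretion without fully stopping it. With everything sharing one small volume, stray IgG binds throughout the pellet and makes non-secretors look positive. The soluble antibody catches it first.

Without washing, mix the cells into about 350,000 nanovials, add 1 mL of cold, biotin-free medium, and leave them for your hour. Give them two cold 1 mL rinses on a 20 µm strainer so that the blocker is gone before warming. Recover the nanovials and rotate them in blocker-free medium at 37 °C for 30 minutes. Going longer can make strong and moderate secretors equally bright.

Stain on ice, including surface IgM and IgA to identify internal negatives. Evidence for the size of the benefit is limited, so run one tube without blocker and see whether those negatives rise.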